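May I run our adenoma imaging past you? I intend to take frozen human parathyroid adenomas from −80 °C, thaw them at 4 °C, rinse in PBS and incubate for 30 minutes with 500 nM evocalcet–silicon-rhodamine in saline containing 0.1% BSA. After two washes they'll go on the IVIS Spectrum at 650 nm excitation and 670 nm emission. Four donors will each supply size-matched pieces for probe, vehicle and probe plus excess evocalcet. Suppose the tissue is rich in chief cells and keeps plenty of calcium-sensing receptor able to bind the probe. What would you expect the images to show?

The camera will count any far-red light leaving the tissue, so it helps to picture a piece with no receptor at all. It would still show some autofluorescence, for which parathyroid is well known. That familiar signal is usually excited near 785 nm and collected around 820 nm, however, well away from your channel. There will be some background at 670 nm, but to hide the labeling it would have to vary between matched pieces by about as much as the probe adds. That is unlikely with a bright silicon-rhodamine and abundant receptor, and your vehicle pieces measure it directly.

A receptor-free piece would also retain some probe. The conjugate is fairly lipophilic, and freezing and thawing exposes internal membranes that two washes won't completely clear. This is the more substantial background, but it would have to account for nearly all the uptake to conceal competition. Chief-cell adenomas generally contain little fat, the BSA limits sticking somewhat, and silicon-rhodamines of the usual carboxy type tend toward a nonfluorescent form in lipid. With plenty of binding-competent receptor, incomplete blocking is more likely than no blocking. Binding needs no living cells, and although 30 minutes will mainly label the outer layer, that layer is well placed for imaging and comparable across size-matched pieces.

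I would expect the probe pieces to be clearly brightest, the vehicle pieces dim, and the pieces with excess evocalcet in between, with that order holding across donors despite differences in absolute brightness. Compare average radiant efficiency within each donor, taking probe minus blocked as the displaceable binding and blocked minus vehicle as approximately the nonspecific retention. That pattern would support receptor-specific labeling, and your three conditions are the right ones to show it.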